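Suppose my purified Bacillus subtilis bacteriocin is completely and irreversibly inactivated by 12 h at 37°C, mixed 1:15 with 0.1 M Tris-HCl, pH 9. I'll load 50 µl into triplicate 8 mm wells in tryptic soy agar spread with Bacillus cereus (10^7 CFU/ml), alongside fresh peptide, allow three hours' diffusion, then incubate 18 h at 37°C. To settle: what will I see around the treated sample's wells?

Besides lacking active peptide, the treated sample differs from fresh material by carrying about 94 mM alkaline Tris. Any inhibition by that buffer would not cancel in the comparison and could resemble surviving activity.

Each well, however, receives only about 4.7 µmol of Tris. Three hours of diffusion spreads this through roughly a millilitre of agar, giving an average near 5 mM, somewhat higher at the rim, and dilution continues during incubation. The medium's peptones buffer part of the load, while warming to 37°C lowers the pH of Tris. A clear zone would require the agar to stay above roughly pH 9 to 9.5, the upper growth limit of B. cereus. The buffer barely reaches that before dilution, so brief slowing at the rim should be overgrown by 18 hours.

The other difference is the roughly sixteenfold dilution. Fresh peptide should be diluted equally for the comparison to demonstrate inactivation, although this does not alter the appearance of a fully inactive sample.

The lawn should grow up to the edges of all three treated wells, with no inhibition zone beyond the 8 mm holes, while fresh peptide at an active concentration gives clear halos.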